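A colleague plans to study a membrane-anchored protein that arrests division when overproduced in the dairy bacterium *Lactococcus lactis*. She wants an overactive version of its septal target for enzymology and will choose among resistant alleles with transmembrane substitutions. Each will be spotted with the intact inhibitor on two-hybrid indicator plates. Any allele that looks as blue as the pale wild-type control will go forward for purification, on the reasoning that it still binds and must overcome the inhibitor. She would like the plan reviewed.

A pale full-length two-hybrid signal can look unchanged when the association needed for inhibition has weakened. *Bacillus subtilis* FtsW V204F and P206L both resist overexpressed YneA and remove its visible recruitment to the septum. Both reduce association with YneA's transmembrane segment, yet their colour with whole YneA resembles wild type. The lactococcal pair will not necessarily do this, but it has the same warning signs, and she could spend months purifying an enzyme with ordinary activity.

I recommend the following steps before she chooses.

1. Introduce each substitution at the native locus. Express fluorescently tagged inhibitor together with an independent division marker, and image resistant and wild-type cells under identical induction.
2. Blot those cultures to confirm that the fusion is intact and present in similar amounts. With that established, diffuse inhibitor in cells with intact division rings indicates failed recruitment, regardless of the plates.
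3. Make truncations or domain swaps to find the part of the inhibitor that reaches the septum alone. Select by localization, without requiring division arrest. The YneA segment localizes only faintly and does not stop division, and it is still a useful probe.
4. If there is a stable segment of this kind, repeat the two-hybrid with it against wild-type and resistant targets. Include intact inhibitor and negative controls under the same conditions.
5. Confirm a difference by co-immunoprecipitating segment and target from *L. lactis*, or by split GFP.
6. If she wants to claim resistance under natural induction, test that separately. P206L resists overexpressed YneA but gives no evident protection when mitomycin C induces it.

Alleles that lose recruitment and bind the segment less well should be recorded as recruitment mutants and set aside. She should purify those that still bring the inhibitor to the septum, and test them for increased activity or tolerance.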